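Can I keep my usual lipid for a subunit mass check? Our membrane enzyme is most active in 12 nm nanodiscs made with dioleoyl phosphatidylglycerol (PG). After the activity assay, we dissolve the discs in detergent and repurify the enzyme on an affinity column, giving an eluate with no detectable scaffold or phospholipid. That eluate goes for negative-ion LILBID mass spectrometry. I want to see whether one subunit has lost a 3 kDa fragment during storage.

Keep your lipid. The choice matters for peak width when nanodiscs themselves enter the instrument and lipids stay on the released proteins. In that setting, dioleoyl PG loads the scaffold about as heavily as phosphatidylcholine does, and dimyristoyl PG or a smaller disc is worth trying.

Your eluate contains no detectable scaffold or phospholipid, so redesigning the discs would gain you nothing. Exchange into a volatile buffer with compatible detergent, raise the laser energy enough to release subunits, and compare stored enzyme with fresh enzyme for the 3 kDa shift.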